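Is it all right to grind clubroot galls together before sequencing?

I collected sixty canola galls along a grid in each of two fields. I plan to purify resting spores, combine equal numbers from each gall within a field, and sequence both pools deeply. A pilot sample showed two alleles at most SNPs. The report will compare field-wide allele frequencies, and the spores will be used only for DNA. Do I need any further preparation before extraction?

Best answer: Go ahead with your pools. Mixed galls are a problem when you need a uniform isolate, for example to assign a race. Then you would inoculate seedlings with the contents of one washed, intact host cell and verify purity, since that usually gives nearly pure material and takes far more often than one spore. You are estimating allele frequencies across fields, so the mixture is exactly what you want to measure. Isolation would discard most of it. Extract as planned, keep the mixed calls, and estimate frequencies from read counts.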